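Dear colleague,

A gel-shift assay is meant to measure how much LC3B protein has become attached to membrane lipid. Unfortunately, a soluble intermediate can travel with the finished product and inflate the yield. Separating membranes from liquid reveals what the gel cannot.

Arginine analysis has a comparable weakness. On an anion-exchange column, material probably released from glass vials emerges alongside arginine and is counted with it. Both methods give a shared position a single name. Now consider your plan.

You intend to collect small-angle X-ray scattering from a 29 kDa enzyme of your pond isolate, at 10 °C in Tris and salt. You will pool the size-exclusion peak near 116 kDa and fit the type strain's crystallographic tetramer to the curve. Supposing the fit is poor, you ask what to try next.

Your pool is also named from its position alone. A compact hexamer could occupy it, as the intermediate occupies the LC3B band. Adjusting the tetramer's loops might then improve the fit while leaving you two subunits short. No blank will expose this, because the unexpected species would be your own protein.

Reopen the subunit count, even if column and crystal agree. Compare the strains' sequences, since one cysteine can favour a different assembly. Run SDS-PAGE with and without reductant, then native mass spectrometry at several concentrations up to 40 µM, including a DTT comparison if you find linked dimers. Don't rely on forward scattering, which gives only an average mass. Refit the whole curve as a mixture of candidates, including a hexamer.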